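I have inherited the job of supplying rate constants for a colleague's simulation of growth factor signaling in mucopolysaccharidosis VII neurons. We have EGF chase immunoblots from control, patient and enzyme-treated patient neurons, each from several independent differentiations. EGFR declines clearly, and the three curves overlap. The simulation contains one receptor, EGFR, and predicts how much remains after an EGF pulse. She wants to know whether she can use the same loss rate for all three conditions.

Overlapping EGFR curves would worry me if we were using them to declare receptor degradation healthy in general, or to dismiss the enzyme. Diseased neurons can handle EGFR well while failing to clear a receptor that enters another way, such as the raft-associated CAR. Claims that broad would need a second receptor.

Her simulation contains only EGFR, though. We measured the very receptor she is modeling, with the right ligand, in the differentiated cells she cares about. No CAR result could alter her parameter, so I'll proceed with the existing blots.

I'll confirm that the bands are within the linear range, divide EGFR by actin, and scale each series to its starting value. Next I'll fit a decay curve for each differentiation, using fraction remaining = exp(−kt) if the residuals support it. I'll then compare k across conditions, with differentiations as the replicates.

If the confidence intervals exclude differences large enough to affect her predictions, I'll send one pooled constant with its uncertainty, labeled as the net rate of EGF-induced EGFR loss.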